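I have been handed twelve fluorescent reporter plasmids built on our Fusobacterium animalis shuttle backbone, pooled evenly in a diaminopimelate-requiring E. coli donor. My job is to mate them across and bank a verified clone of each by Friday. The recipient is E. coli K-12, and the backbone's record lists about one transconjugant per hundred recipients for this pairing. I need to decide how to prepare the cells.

The usual first move is to wash small cultures, mix them and spot them on agar. Is there any reason to do more? If F. animalis were receiving these plasmids, I would expect only 10^-8 to 10^-7 transconjugants per cell, grow billions, and try 15 minutes in 12% ethanol followed by a wash. But my recipient is K-12, and a million cells should give around ten thousand transconjugants. Twelve constructs need only about 66. I will run the ordinary untreated mating, plate dilutions on selective agar without diaminopimelate, and genotype colonies.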